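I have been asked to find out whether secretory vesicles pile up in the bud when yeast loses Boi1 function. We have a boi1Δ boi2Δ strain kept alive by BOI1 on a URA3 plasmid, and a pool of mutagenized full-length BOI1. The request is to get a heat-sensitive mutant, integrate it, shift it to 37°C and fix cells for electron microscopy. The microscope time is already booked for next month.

The images will only mean something if Boi1 has really stopped working, so I need to settle the temperature first. Full-length boi1 mutants can fail at 35°C yet grow at 37°C. Heat may raise PI(4,5)P2 enough to support a weakened PH domain, although that is unproven. At 37°C I could discard good alleles, or photograph functioning cells and wrongly conclude that vesicle traffic does not need Boi1.

I will also drop the integration step. These alleles have been recoverable on centromeric plasmids but not by integration, perhaps because plasmids give slightly more protein.

So I will introduce the pool on a centromeric vector, remove the covering plasmid on 5-FOA at 26°C, and replica plate at 26°C, 35°C and 37°C on shelves I have measured. After two days I will keep whatever grows at 26°C and fails at 35°C. Serial dilutions beside the parent and rescue by wild-type BOI1 come next. Only then will I shift cultures for fixation, at the verified temperature, with a wild-type control treated identically.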